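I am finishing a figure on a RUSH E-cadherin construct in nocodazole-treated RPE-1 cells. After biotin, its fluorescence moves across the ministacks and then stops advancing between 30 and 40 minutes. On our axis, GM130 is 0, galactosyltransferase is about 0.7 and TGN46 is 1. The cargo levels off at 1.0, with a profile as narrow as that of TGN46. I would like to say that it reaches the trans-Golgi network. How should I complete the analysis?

Quantify the cargo's offset from TGN46 and galactosyltransferase in individual stacks, because matching the first while passing the second is your main evidence.

Plateaus at this time can mislead when they fall short of TGN46. Fresh arrivals at the cis face then may be averaging with cargo already in the network, which calls for a longer chase, immunogold microscopy and a furin cleavage test. Your signal is narrow and sits at 1.0. A substantial cis pool would have broadened it and dragged it lower, so read it at face value.

Register the channels with beads, subtract background and keep stacks with well-separated markers. Calculate (cargo centre − GM130 centre)/(TGN46 centre − GM130 centre), and plot it against time with uncertainty across independent experiments. Other groups have had mixed results on TGN arrival, so check that the overlap recurs in your replicates before generalising.

Then state that the construct reaches the TGN46 compartment at light-microscope resolution. Leave the exact budding site open, since that requires correlative light and electron microscopy.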